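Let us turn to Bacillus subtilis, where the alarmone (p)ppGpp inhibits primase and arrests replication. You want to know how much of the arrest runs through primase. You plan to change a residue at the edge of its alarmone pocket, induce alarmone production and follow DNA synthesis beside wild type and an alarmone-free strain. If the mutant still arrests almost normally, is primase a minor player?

You cannot say until you measure alarmone binding by mutant and wild-type primase side by side. Remember Site 1 of E. coli RNA polymerase. Its established allele only mildly sensitizes cells to DNA damage, yet the mutant of choice, β′ K615A I619A D622A Q623A with ω intact, almost equals having no ppGpp. Those substitutions target the guanine pocket. If your primase still binds, removing its base-recognizing contacts is worth trying, provided it can still make primers. Estimate primase's share only with an active mutant whose loss of binding you have confirmed.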